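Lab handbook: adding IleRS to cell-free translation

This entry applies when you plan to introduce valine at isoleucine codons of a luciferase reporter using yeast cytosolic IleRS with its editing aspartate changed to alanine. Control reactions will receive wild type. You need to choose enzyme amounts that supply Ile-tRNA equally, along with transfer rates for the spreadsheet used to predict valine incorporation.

Adding equal amounts could make a shortage of Ile-tRNA look like damage from mistranslation, because this mutant is three to four times slower at steady-state isoleucine charging.

1. Titrate active sites in both stocks, since total protein can overstate working enzyme.
2. Measure isoleucine turnover per active site in translation buffer. Continuous supply depends on this rate, so it determines the dose.
3. Measure the mutant's isoleucine transfer separately, by rapid quench with preformed adenylate, saturating enzyme and limiting tRNA. Turnover does not reveal this constant, and the wild-type value is unsafe to copy because the mutation slows transfer in at least one bacterial orthologue.
4. Repeat with valine and enter the two mutant constants together. They are similar in this enzyme, and mixing proteins could introduce a false preference. Keep activation and amino acid concentrations in the prediction, since they also govern mischarging.
5. Calculate active mutant needed = active wild type × (wild-type turnover/mutant turnover), which matches isoleucine charging capacity. Use that amount in the pilot translation.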